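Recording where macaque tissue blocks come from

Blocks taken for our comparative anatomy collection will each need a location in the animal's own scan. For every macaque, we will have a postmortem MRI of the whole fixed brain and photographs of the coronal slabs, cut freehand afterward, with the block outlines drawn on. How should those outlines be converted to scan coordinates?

1. End every slab registration by letting its control points move in all three directions at once. In fixed human brain, a freehand coronal face generally follows a curved surface through the MRI, so warping within a plane leaves tissue at the wrong depth. Confirm the benefit in macaques with step 4.
2. Give that final fit a good start. Use a masked grayscale photograph at scan resolution, position it manually, and run rigid, 3D affine and in-plane fits with about 32 control points. Minimize the distance between modality independent neighborhood descriptors, since the images differ in contrast.
3. Avoid tight depth limits, which would flatten the result. Shifts in human slabs sometimes reach 6.5 mm, and more is possible.
4. After each stage, check the photographed gray-white border against both MRI hemispheres and the midline to expose local errors. If any survive the final fit, fitting each hemisphere alone and blending is worth trying, though evidence is scant. Recheck afterward.
5. Convert the outlines with the bilateral transformation if it aligns throughout, and otherwise with a blend that passes inspection.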